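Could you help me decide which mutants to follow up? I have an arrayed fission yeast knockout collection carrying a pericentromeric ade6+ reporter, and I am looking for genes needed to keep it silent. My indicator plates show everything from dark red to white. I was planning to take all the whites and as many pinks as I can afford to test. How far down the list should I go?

Build your list from a different plate. Repin onto PMG without adenine and incubate at 32°C for roughly five days, until a sir2Δ control outgrows wild type. Assign four growth classes: strong, intermediate, marginal and wild type. Follow up everything in the first two, regardless of shade, with no allowance for extra pinks. Your whites will probably reappear, but among partial phenotypes, growth should give around fourfold better enrichment for known silencing genes. That estimate is tentative, so see where your own known genes fall, and go further down if they keep appearing.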